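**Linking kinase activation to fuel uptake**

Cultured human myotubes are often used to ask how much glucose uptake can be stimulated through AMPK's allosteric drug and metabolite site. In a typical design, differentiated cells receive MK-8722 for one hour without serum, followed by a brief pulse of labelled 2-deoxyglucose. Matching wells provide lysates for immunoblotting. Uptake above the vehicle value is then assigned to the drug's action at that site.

That assignment holds only within a limited concentration range. Although a generous dose seems to guarantee activation, MK-8722 begins to recruit AMP sensing at a few micromolar and can suppress respiration near 10 µM. Energy stress itself promotes glucose uptake, so excess drug can exaggerate the allosteric contribution.

The correct working concentration is the lowest that produces strong phosphorylation of ACC and raptor while leaving AMPK Thr172 near its resting level. To locate it, blot a dilution series spanning 0.1 to 10 µM under the uptake assay's conditions, using phenformin to display the stress pattern. The answer will often be 1 µM or below. Doses at which Thr172 keeps climbing after ACC has levelled off are suspect, although the drug can also slow Thr172 dephosphorylation.

Because these boundaries rest on sparse evidence, verify the selected dose by measuring oxygen consumption or adenylate energy charge:

Energy charge = (ATP + 0.5 × ADP)/(ATP + ADP + AMP)

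A fall indicates stress. A stable value is less conclusive, because active AMPK can buffer ATP loss.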